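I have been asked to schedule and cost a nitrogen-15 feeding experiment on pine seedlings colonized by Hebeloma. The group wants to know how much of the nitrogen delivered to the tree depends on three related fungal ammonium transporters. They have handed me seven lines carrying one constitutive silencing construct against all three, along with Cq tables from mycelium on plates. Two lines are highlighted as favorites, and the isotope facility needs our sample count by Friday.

My estimate of transporter dependence will only mean something if the transporters are suppressed in mycorrhizas. The plates cannot tell me that. A target could escape on pine, or even overshoot wild type, and I would misread normal delivery as evidence that the family is unnecessary. The precedent is thin and comes from pathogens, so I need to look for myself.

I will therefore budget for a root screen before committing to the favorites. First I'll track wild type on pine to find early and established stages spanning each gene's induction. Then I'll sample all seven lines, wild type and empty vector at those stages, with three biological replicates or more.

I need separate assays for each transporter and untargeted paralog, avoiding the construct's fragments. After checking that efficiencies approach 100%, I'll calculate 2^(−ΔΔCq), normalizing to stable fungal references and then to wild-type mycorrhizas of equal age.

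Only independent lines with each target reduced on pine get the label, and I'll reserve roots to confirm this at feeding. If one transporter always escapes, we rebuild or ask about just two. Friday's count will be provisional.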